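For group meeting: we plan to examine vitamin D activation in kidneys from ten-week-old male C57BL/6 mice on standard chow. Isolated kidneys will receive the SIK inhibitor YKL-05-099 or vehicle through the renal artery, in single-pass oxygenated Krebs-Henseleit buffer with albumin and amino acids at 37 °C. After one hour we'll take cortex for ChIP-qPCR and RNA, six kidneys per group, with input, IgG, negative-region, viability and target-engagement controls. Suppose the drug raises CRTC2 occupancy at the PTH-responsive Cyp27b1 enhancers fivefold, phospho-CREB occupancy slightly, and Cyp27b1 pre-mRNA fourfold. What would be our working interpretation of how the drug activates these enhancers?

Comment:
We know that SIKs phosphorylate CRTC2 and keep it in the cytoplasm, so inhibiting them offers a short route to these enhancers. What else could give us the same numbers? In a whole mouse we would worry about changes in PTH, FGF23 or mineral levels, but our kidneys are disconnected from parathyroid and bone. At roughly a millilitre per minute through an organ of about 0.2 grams, we pass hundreds of tissue volumes in the hour without recirculation. Residual hormone should wash out early, and equally in both groups.

Buffer perfusion can leave tissue short of oxygen, and stress can alter CREB signalling. However, the medulla suffers most and we are sampling cortex, with perfused vehicle kidneys and viability controls for comparison. Nor could uneven sampling plausibly explain the result. Proximal tubules already make up most of the cortex, so enriching them could hardly produce a fivefold difference.

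We should also ask whether the slight phospho-CREB rise is the real driver, perhaps through an off-target increase in PKA activity. If that dominated, we would expect a much stronger phospho-CREB change. CRTC2 binds CREB's DNA-binding region without needing Ser133 phosphorylation and can stabilise CREB on chromatin, so a small rise fits comfortably with recruitment. YKL-05-099 does inhibit other kinases, but with target engagement confirmed and a direct SIK substrate responding, we have little reason to invoke them.

The timing works too. CRTC2 dephosphorylation and nuclear entry take minutes, as does transcribing a gene only about five kilobases long, whereas an hour leaves little room for a relay through newly made proteins. Fourfold more pre-mRNA points to increased transcription, on a scale matching the occupancy change.

Our working interpretation would be that the drug inhibits SIKs within the kidney, freeing CRTC2 to join CREB largely already at the enhancers and drive Cyp27b1 transcription, with little need for additional CREB phosphorylation. We can take that model to group meeting with good confidence and keep the experiment as designed.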